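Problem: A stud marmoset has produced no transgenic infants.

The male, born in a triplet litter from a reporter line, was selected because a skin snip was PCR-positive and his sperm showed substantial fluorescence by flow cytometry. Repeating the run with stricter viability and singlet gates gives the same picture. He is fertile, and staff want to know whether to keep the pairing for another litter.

Likely cause: He may be a non-carrier with a transgenic littermate. Blood stem cells pass between marmoset fetuses, so a sibling's cells can make both blood and untreated skin PCR-positive. Such a male can also have fluorescent sperm that lack detectable transgene DNA. Stricter gating will not settle the matter, because the whole sperm peak tends to shift. This sperm effect is sparsely documented, and no percentage is known to separate carriers from non-carriers.

Remedy: Grow fibroblasts from his skin, freeze and thaw them, and culture for at least five more days to deplete blood-derived cells. Verify the procedure on a female with a male littermate, whose treated culture should lack SRY. Test his culture by PCR for the transgene and a host gene. Test his sperm DNA too, beside known positive and negative samples.

If both lack the transgene, replace him with a male positive in both. If results are faint or disagree, repeat with purified sperm, since semen can contain immune cells. If both are positive, chance may explain the litters, as one inherited insertion reaches only half of offspring.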